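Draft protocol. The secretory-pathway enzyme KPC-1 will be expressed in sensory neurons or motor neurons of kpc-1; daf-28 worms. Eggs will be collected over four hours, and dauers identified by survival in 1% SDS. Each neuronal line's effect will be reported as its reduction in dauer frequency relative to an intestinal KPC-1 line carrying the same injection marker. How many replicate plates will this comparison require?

Comments. Mistaking slow growers for dauers is the familiar hazard, and SDS selection deals with it.

Replication depends on the reference, and yours is presumed inactive only because it makes the protein in a different organ. A product that can be released may be effective from there too, and subtracting an active reference erases real effects. If the intestinal line rescues, working neuronal lines will score near zero, however many plates you count.

Intestinal KPC-1 can suppress these dauers about as strongly as neuronal KPC-1, possibly after secretion. Evidence is limited, and convertase rescue of other phenotypes in other labs is cell-restricted, so measure it in your own lines:

1. Use non-transgenic siblings as the reference, and include daf-28 single mutants.
2. Pilot the neuronal and intestinal lines, plus one expressing KPC-1 in a tissue that normally lacks it.
3. Calculate rescue as (M − T)/(M − B), using dauer frequencies in double mutants (M), transgenics (T) and daf-28 alone (B).
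4. Set plate numbers from the pilot's variation and the smallest rescue worth detecting.
5. Reserve plates for tissue-specific removal and single-copy rescue, to establish where the enzyme is normally needed.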